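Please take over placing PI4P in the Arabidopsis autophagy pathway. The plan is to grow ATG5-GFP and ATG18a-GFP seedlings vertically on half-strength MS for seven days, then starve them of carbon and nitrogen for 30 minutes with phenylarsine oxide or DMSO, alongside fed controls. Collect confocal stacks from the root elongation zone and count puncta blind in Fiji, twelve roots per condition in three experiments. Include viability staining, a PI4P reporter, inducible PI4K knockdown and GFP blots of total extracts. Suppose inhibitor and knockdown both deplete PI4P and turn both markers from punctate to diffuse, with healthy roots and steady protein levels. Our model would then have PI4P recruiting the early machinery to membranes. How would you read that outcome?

Phenylarsine oxide reacts with neighbouring thiols in many proteins, so its effect alone would be weak evidence about PI4P. Agreement with an inducible knockdown, with depletion confirmed by the reporter, largely answers that concern. Healthy roots argue against general collapse, and steady levels of intact fusion proteins make degradation an unlikely reason for the lost puncta. The outcome would therefore support a requirement for PI4P in forming or maintaining these early structures.

Recruitment to membranes is a further claim. A punctum is visible because many molecules gather in one place. ATG5 and ATG18a could remain bound to membranes but spread thinly across the endoplasmic reticulum or small vesicles, and would then look diffuse. In elongating root cells, where the vacuole presses the cytoplasm into a thin layer, confocal stacks would struggle to distinguish that from a soluble pool. Total extracts cannot help, because they combine both pools.

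This alternative is credible for these proteins. ATG18a binds PI3P, giving it a route to membranes that need not involve PI4P. If PI4P instead organises initiation sites or supports phagophore growth, both markers could reach membranes normally yet never build a visible spot. Every planned control would give the same result under either model.

The reading that can be held with fair confidence is that PI4P is needed for early autophagy structures to assemble or persist, while the recruitment model carries a substantial risk of naming the wrong step. One addition would test it: separate soluble and membrane fractions from starved roots with and without PI4P depletion, using flotation to exclude aggregates, and blot for both fusions alongside compartment markers. A shift into the soluble fraction would support a role in membrane association, though not direct binding to PI4P. Unchanged association would favour a later assembly defect, without excluding the loss of a small pool at initiation sites.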